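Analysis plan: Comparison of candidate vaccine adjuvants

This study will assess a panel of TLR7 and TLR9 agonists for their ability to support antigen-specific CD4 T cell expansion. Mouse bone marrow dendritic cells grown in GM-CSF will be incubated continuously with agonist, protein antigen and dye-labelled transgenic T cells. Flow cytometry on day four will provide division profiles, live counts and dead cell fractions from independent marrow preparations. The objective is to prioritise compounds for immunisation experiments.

Design. A single proliferation ranking would be confounded by agonist-induced nitric oxide and prostaglandin E2 (PGE2). All conditions, including vehicle and antigen-free controls, will therefore receive solvent, 40 μM L-NMMA, 10 μM indomethacin or both from setup. Substantial recovery is expected to require joint inhibition of nitric oxide synthase and cyclooxygenase.

Calculation. Within each preparation and arm, relative response will equal the response to agonist plus antigen divided by the response to antigen alone. This accounts for inhibitors raising the baseline.

Outcomes. The doubly inhibited ratio will estimate stimulation. The solvent ratio will describe suppression, together with CD4 death, Griess nitrite and PGE2 by ELISA. Incomplete rescue will prompt inhibitor titration against residual mediators.

Decision rule. No compound will advance solely on rescued proliferation, since that order may reverse in animals. Weaker suppression and lower mediator levels in solvent wells will count in a compound's favour.

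Validation. Because support for that criterion is limited and correlative, rankings will remain provisional until expansion is measured in mice around eleven days after immunisation.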